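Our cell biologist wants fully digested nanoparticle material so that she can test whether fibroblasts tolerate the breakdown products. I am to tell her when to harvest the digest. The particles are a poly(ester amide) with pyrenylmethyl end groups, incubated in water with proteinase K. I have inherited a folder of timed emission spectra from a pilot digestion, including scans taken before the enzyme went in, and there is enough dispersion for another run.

In these particles, pyrene's third-to-first band ratio rises during degradation and can peak while particles are still present. It begins at a water-like 0.61 or so, reaches about 0.67–0.69, and may ease back to around 0.65. Waiting for it to drop to the water value therefore makes no sense, and harvesting at the maximum would give her a partial digest.

I will calculate R = I(387 nm)/I(376 nm) for each spectrum, subtract the pre-enzyme value, and find the peak time. That tells me the pace of digestion, but the harvest must come later. The decline does not mean that particles are recovering.

In the repeat, I will include an enzyme-free control and keep reading at 37 °C until R is steady. Because few polymers have been characterized this way, I will check the direction using 2 mM NaOH for 24 hours at 37 °C. R cannot certify completion, so I will propose a harvest only once the light-scattering count rate, at fixed settings, has also bottomed out and mass spectrometry confirms cleavage.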